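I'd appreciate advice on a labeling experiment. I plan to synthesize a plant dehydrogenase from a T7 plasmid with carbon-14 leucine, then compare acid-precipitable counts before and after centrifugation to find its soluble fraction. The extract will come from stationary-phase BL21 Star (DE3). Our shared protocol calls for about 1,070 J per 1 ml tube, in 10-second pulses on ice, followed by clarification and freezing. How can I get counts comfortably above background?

Add a run-off to any lysate sonicated that hard. Incubate the clarified lysate at 37°C for 1 hour, centrifuge it at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant. Your protocol follows the convention of omitting this for T7 expression in BL21 Star (DE3). However, 1,070 J/ml over-sonicates the cells, and the extract then makes more protein with run-off than without, including extract from stationary-phase cultures. Low synthesis matters to you because a ratio of two counts near background is unreliable.

The gain holds for sfGFP and filaggrin, though it may fall short of a full recovery. Your enzyme is a new target, so settle its preparation before using much label.

1. Sonicate 1 ml portions to about 540 J and about 1,070 J, keeping your ice and pulse settings. The lower dose generally gives high yields without extra treatment.
2. Clarify both lysates and divide each into three.
3. Freeze the first portion immediately. Give the second only the additional spin, and give the third the incubation and the spin, before freezing them. The middle portion tells you whether centrifugation alone might account for the benefit.
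4. Express the dehydrogenase in all six extracts, each with a no-plasmid blank.
5. Subtract the blanks and compare incorporated counts.

If run-off improves both lysates, make it standard, and if it improves neither, omit it. If the spin-only portion gains just as much, save yourself the hour. If only the high-energy lysate improves, choose that route only when it beats the 540 J/ml extract in repeated preparations. Failing that, use 540 J/ml and keep run-off as a rescue.

Then make one batch by the chosen route and use it for all your solubility measurements, dividing blank-corrected supernatant counts by blank-corrected total counts.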